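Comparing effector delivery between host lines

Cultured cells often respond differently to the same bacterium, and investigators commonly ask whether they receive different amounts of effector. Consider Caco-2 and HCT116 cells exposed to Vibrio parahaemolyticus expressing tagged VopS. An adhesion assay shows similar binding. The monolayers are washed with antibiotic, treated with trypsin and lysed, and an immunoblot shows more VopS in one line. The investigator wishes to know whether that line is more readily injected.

Survival of trypsin treatment shows only that a protein was out of the enzyme's reach. Injected effector qualifies, but so does effector carried or secreted by a bacterium that has entered the cell. Even with a largely extracellular species, host lines that bind equally can differ severalfold in uptake, enough to produce an apparent difference in delivery. Cell-associated colony counts merge the two populations, so they must be counted separately.

Begin with chamber slides infected in parallel, keeping medium, dose and duration identical to those for the blot. Include an earlier time, while the cells are still spread. Apply an antibody to the bacterial surface before permeabilization. Then fix, permeabilize and stain all bacteria in a contrasting color, together with the effector tag and actin. External bacteria carry both colors, and internal bacteria carry only the later one.

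Record the number of each per cell for some 150 cells per condition, spread over independent experiments. Watch for effector surrounding internal bacteria, a sign that they may be secreting it.

The central step is to divide one line's value by the other's for band intensity, internal count and external count. When the band ratio resembles the internal ratio, suspect uptake. Expressing the band per external bacterium does not help, because the internal contribution stays in the numerator.

Effectors can themselves change uptake, so obtain fresh counts and blots for every strain or treatment. Plot one against the other, and ask whether equal uptake brings equal bands. Also assay a host target, here AMPylation of Rho-family GTPases. A stronger band with weaker modification warns against equating intensity with delivery.

Where signal tracks uptake, report that more cell-associated VopS accompanies more internalization. Where uptake is minimal or alike, injection remains a fair interpretation. The evidence behind this precaution is narrow and correlative, so test each system directly. The measurements provide no universal correction, do not show how much effector is still within bacteria, and cannot exclude an added difference in surface injection.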